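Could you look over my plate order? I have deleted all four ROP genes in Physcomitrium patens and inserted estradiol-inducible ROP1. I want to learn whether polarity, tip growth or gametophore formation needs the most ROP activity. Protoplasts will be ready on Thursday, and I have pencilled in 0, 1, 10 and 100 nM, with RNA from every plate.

Your induced plates could all look alike, since every transition may lie under 1 nM, only twofold apart. Pour 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Support for that spacing is limited to one construct, and yours may need much more, so read the micromolar plate before concluding that rescue has peaked or failed. Should it raise expression or improve growth, fill in from 1 nM to 1 µM.

Rank each process by the lowest dose that visibly restores it. Your RNA measurements may blur the bottom doses and never reach the four native genes' combined level.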